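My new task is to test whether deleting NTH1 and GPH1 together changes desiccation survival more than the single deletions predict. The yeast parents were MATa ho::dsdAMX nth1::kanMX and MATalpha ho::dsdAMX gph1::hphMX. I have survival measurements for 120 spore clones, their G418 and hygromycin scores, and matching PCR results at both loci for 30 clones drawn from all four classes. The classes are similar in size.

The dsdAMX cassette made me pause. When it segregates and progeny are classified on D-serine, wrong calls can be common enough to distort an interaction, and each clone needs molecular confirmation. But both parents carry it at HO, so every spore inherits it and there is nothing to call. My four classes depend entirely on two antibiotic markers, which have already passed a spot-check. I will use the scores as recorded and fit log survival with NTH1, GPH1 and their interaction.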